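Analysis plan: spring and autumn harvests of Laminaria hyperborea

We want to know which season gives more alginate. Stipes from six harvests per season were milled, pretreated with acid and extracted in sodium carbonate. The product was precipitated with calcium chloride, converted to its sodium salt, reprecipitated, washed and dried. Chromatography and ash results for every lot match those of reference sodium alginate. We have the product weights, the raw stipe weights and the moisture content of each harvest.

A hasty yield would count other solids as alginate if it came from weighing an unidentified calcium pellet. That mistake is most serious after extraction with very dilute acid or alkali, which releases fucoidan but little alginate. Calcium still brings down a pellet, and its weight can overstate the yield severalfold.

Our material went through acid pretreatment, carbonate extraction and reprecipitation, and every lot matches the reference in composition. What we weighed is sodium alginate, so we will calculate yield by weight as usual.

1. We will convert each raw stipe weight to dry mass using that harvest's moisture content.
2. We will calculate yield (%) as 100 × dry product mass ÷ dry stipe mass.
3. We will compare the seasons with Welch's t-test, treating each harvest as one observation, and give the difference in means with its 95% confidence interval.

The results will be reported as purified sodium alginate yield from raw dry stipe. They need no further assay or purity adjustment.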